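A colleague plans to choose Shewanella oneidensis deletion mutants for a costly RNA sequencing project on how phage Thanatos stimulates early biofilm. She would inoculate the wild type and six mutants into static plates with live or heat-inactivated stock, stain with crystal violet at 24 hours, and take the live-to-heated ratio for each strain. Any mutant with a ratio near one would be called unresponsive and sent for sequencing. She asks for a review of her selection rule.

A shortlist drawn from those ratios could include mutants that respond perfectly well. Heated Thanatos stock appears to increase biofilm during the first day, for unknown reasons. If live and heated stock raised a mutant's biomass equally, its ratio would be one, just as if neither had done anything. If heated stock raised it more, stimulation would read as removal. Not every lab sees the same effect, so she should check her own stock before paying for sequencing.

The main change is to give every strain wells with plain medium and divide by those. Wild-type controls cannot stand in for the mutants. Live stock at inoculation raises wild-type biofilm by about half, whereas a mutant lacking active prophages shows no early increase.

She should heat part of the stock at 75°C for 60 minutes and verify that it makes no plaques. For each strain, she should dispense 200 µL of culture at an OD600 of 0.15 and immediately add 10 µL of live stock containing about 10^6 PFU (P), identically diluted heated stock (H), or medium (U). Staining follows at 24 hours, with three independent experiments in all.

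From each experiment's blank-corrected means, she should report P/U and H/U by strain. P/U measures the response to the whole preparation, and H/U is the factor by which her original rule would have divided it. To describe the response as caused by infection, she also needs phage-free lysate or purified phage, since the stock may carry host DNA, debris and spent medium.

If H/U is consistently near one in every strain, her original ratios will serve. Otherwise, she should tabulate live phage against both baselines and sequence the mutants whose P/U stays near one while the wild type's rises.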